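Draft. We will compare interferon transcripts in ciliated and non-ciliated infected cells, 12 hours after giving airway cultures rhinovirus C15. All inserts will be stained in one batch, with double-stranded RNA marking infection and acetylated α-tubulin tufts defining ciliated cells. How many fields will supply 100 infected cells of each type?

Comments. Batch variation can be set aside, since everything is stained together. However, the groups are defined by something infection may destroy, and such definitions misplace the sickest cells. Mouse brain protein deposits offer a precedent: those lacking the customary marker, for unknown reasons, often lie in dying cells.

Your non-ciliated quota could fill with damaged ciliated cells, so you would image too few fields and misattribute their interferon. By 12 hours, infected cells can lose apical tubulin yet keep the lineage factor FOXJ1. Other laboratories disagree about this, so run a pilot.

1. Add FOXJ1 and nuclear stains, tracing infected cells through full-depth stacks.
2. Assign identity by FOXJ1, recording tubulin separately. Call cells non-ciliated only if they lack both FOXJ1 and tufts.
3. Check whether untufted FOXJ1-positive cells are commoner among infected cells than in mocks.
4. Divide 100 by the rarer group's count per field, but expect few or no truly non-ciliated infected cells, since this virus replicates almost exclusively in ciliated ones; if so, the comparison must be redesigned.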